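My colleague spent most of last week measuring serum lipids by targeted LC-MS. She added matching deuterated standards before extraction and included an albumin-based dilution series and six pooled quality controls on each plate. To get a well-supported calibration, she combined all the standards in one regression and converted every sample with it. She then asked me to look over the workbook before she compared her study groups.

The bench work is sound, but I asked her to undo the combined regression. A matching deuterated standard does not ensure a constant response ratio over a week, especially for sphingolipids. Each result gets multiplied by roughly the slope at injection divided by the slope used. With a falling slope, her average line would overstate early samples and understate late ones.

She should fit every series by itself, using area ratio = intercept + slope × concentration and 1/concentration weighting. For this exploratory project, a usable curve needs r² above 0.99 and six or more standards within 25% of nominal. Every sample and control then takes the usable curve injected nearest to it: subtract that intercept from its ratio and divide by that slope.

I also requested time plots of slopes and controls by class, plus control coefficients of variation under both calculations. Recalculated controls should stay level across curve changes, with a coefficient within 25%. She can keep her combined fit for lipids whose slopes and controls prove steady.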